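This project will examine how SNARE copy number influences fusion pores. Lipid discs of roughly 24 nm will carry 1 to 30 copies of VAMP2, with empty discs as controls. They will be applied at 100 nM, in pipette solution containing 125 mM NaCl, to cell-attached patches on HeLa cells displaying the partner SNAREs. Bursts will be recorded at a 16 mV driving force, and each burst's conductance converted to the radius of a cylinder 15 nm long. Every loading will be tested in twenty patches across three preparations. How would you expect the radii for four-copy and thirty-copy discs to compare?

The cylinder conversion comes from protein channels, and assumes one pore of fixed length between open reservoirs. A fused disc does connect pipette solution to cytosol, but its lipid pore can change shape, so the radii are effective values. Roughly, a 1 nm radius gives 300 pS, or a detectable 5 pA. Neglecting access resistance understates a 3 nm radius by only about 15%, which would not alter the ranking.

Thirty copies might instead open several small pores together. Apparent radius scales with the square root of pore number, so a false doubling needs four simultaneous pores. Each, including its bilayer wall, would span roughly 10 nm or more, making four barely able to fit in a 24 nm disc. They would also have to share the available SNAREs and open together within isolated bursts. One wider pore is much likelier.

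I expect larger radii with thirty copies. Four copies provide about two per face, enough to open a narrow, flickering pore, whereas fifteen per face can crowd the neck and drive dilation. As rough estimates, expect 0.5 to 1 nm with four copies and a mean two to three times larger with thirty, with overlapping distributions and a tail reaching several nanometres, ultimately limited by the scaffold.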